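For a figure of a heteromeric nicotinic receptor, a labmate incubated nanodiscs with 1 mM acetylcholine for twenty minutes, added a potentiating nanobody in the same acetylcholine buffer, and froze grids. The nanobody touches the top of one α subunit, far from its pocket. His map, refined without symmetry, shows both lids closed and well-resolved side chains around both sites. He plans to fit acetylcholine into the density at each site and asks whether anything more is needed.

Most people would fit both ligands, refine them and describe the receptor as doubly occupied. That is the right way to proceed here.

A remote potentiator becomes a concern when it reaches the receptor before the agonist does. By favoring the activated shape, it may close the contacted subunit's lid over an empty pocket and hinder later entry. The evidence for that is limited, and the usual test is to reverse the order of addition.

In this preparation, the receptor spent twenty minutes in saturating acetylcholine before it met the nanobody, and the concentration was maintained afterward. Both pockets could fill freely, so the nanobody was stabilizing a receptor that was already loaded. Its contact with one α subunit gives no reason to predict a vacancy there.

He should build each acetylcholine into its own density, view the two sites at a common contour, and check geometry and contacts as he would for any ligand. The methods should state the order and times of incubation. He needs no additional grids for this figure.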